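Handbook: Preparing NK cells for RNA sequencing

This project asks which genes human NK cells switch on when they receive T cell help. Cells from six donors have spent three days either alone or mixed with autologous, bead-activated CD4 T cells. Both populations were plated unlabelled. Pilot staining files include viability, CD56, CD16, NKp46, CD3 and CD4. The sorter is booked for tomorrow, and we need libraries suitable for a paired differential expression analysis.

These NK cells have been touching activated T cells, so a sizeable minority may carry borrowed CD3 and dim CD4. A CD3-negative sort probably discards cells that received help, weakening expression differences before sequencing begins.

1. Skip magnetic CD3 depletion, which may remove the same cells.
2. Pipette with EDTA and gate live singlets tightly, because attached T cells would contribute RNA.
3. Select CD56+ cells expressing NKp46 or CD16 in both conditions. CD56 alone admits some activated T cells.
4. View CD3 against CD4 last. **Collect negative and dim events together**, rejecting those as bright as T cells in that well. Boundaries from NK-only controls would cut away real NK cells.
5. Aim for at least 95% purity by NK markers, with under about 0.5% T cells or conjugates. Dim staining alone is not contamination.
6. Sort a separate CD3-dim aliquot, because this gate and the expression bias are reasoned expectations that need checking. Confirm single cells by microscopy and compare CD5, CD4 and CD40LG transcripts with sorted T cells. Borrowed protein should bring little RNA.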